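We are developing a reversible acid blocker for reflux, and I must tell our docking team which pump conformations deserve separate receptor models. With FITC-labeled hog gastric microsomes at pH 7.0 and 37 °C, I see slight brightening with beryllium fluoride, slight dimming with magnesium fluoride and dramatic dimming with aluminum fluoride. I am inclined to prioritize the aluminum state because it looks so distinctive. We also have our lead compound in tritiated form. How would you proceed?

Drop the aluminum fluorescence from your argument, and let binding of your tritiated lead set the priorities. Aluminum fluoride can dim FITC nonspecifically, overwhelming real changes of roughly 8%. You could end up building a model around a dye artifact. Unlabeled or fluoride-free blanks would not warn you, as each is missing one necessary ingredient.

First, measure saturation binding to unlabeled microsomes under all three treatments, subtracting nonspecific binding. Favor the states that bind your lead tightly.

Second, anchor the usable fluorescence to authentic E2P by giving labeled microsomes 5 mM MgCl₂ and 5 mM phosphate in potassium-free buffer. Alongside, run 1 mM BeSO₄ with 4 mM NaF and, separately, 5 mM MgCl₂ with 10 mM NaF, allowing ten minutes. Compare 100 × (plateau − baseline)/baseline, adjusted for dilution and drift. Beryllium should rise much like E2P, while magnesium should fall about as far.

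Finally, commission a separate aluminum model only if binding or structural evidence warrants it. This dye reports on the cytoplasmic domains and cannot show whether the luminal pocket is accessible.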